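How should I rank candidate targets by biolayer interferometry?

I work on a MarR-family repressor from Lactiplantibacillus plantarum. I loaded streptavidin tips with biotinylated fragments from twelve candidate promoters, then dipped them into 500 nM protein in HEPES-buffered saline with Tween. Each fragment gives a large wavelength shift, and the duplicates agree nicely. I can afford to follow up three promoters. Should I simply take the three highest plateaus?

Don't rank them until you have ruled out oxidation. Your buffer has no reductant, and interferometry, like SPR, reports material building up on a surface. An oxidized MarR protein can give big signals on any fragment, probably because disulfides connect its dimers into larger assemblies. Duplicates would reproduce that faithfully.

1. Look for cysteines in your construct. A single one per chain counts, however far it sits from its twin in the dimer. If there are none, this explanation is out.
2. Pre-reduce the protein and repeat your assay with fresh 1 mM DTT in the baseline, association and dissociation wells. This is the decisive step, so keep the same 500 nM protein and the same salt, and leave out competitor DNA. If most fragments go quiet, oxidation was probably concealing the real targets.
3. Examine untreated, reduced and peroxide-treated samples by mass photometry or nonreducing SDS-PAGE. You are looking for heavy species that disappear with reductant.
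4. For new screens, purify with 1 mM TCEP and work from day one in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT.
5. Test 10, 100 and 1,000 nM alongside unrelated DNA, since a true site may be weak.
6. Subtract a reference tip and compare late association signals, allowing for DNA loading and fragment length. Choose your three from those clearly above the unrelated DNA, then shorten and align them to locate the site.

If DTT has no effect, move on to charge-driven binding, aggregates and adsorption to the tips.

This advice extends from SPR experience with one protein, and other family members let go of DNA on oxidation, so keep the results for both states. A larger shift without DTT does not demonstrate higher affinity or redox control in the bacterium.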